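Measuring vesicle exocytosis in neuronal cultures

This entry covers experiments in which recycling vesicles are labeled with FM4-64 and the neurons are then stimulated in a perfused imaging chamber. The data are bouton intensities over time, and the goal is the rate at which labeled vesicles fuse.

1. Wash loaded cultures with about 1 mM Advasep-7 or Captisol. These β-cyclodextrins scavenge surface dye.
2. **Keep the scavenger flowing throughout the baseline and all trains.** Perfusion alone lets membrane-bound dye be retrieved after fusion, making exocytosis look slow. Include glutamate receptor blockers to suppress network activity.
3. Image a few minutes at rest. Reject runs losing over about 1.5% per minute, because drift contaminates the rate.
4. End with 100 seconds at 20 Hz, subtract the remainder, and normalize to baseline to isolate releasable fluorescence.
5. Divide each window's loss rate by its starting fluorescence, using about 20 seconds at 20 Hz or 90 seconds at 1 Hz. Only a constant value justifies a single exponential.
6. Verify clearance in each preparation, since experience elsewhere is mixed. Compare FM4-64 alone, FM4-64 with scavenger, and FM2-10 with scavenger. FM2-10 dissociates about thirty times faster, so any further acceleration means clearance needs improving before you interpret rates.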